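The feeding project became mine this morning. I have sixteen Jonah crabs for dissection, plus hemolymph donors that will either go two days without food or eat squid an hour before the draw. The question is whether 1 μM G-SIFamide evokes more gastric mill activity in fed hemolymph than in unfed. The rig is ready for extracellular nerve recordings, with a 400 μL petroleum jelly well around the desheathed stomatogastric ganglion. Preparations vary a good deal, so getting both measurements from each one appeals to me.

I have to give up that pairing, though. Once a ganglion has seen this peptide in hemolymph, most of its gastric mill response is gone for hours, even with washing. My second sample would look feeble whichever donor supplied it. Could I check for recovery? Pyloric acceleration persists regardless, and 1 μM in saline seldom starts the rhythm even in fresh tissue, so neither would warn me.

I will therefore randomize eight ganglia to each feeding state and expose each once. After cutting descending inputs, I'll wait 30 minutes, give 15 minutes each of saline and 1 μM peptide in saline, and wash for 60–90 minutes. Then come 15 minutes of hemolymph alone and 15 of the same hemolymph with fresh peptide.

My marker will be inferior cardiac bursts lasting a second or more, with pyloric interruptions and coordinated gastric neuron firing. Dorsal gastric timing is too variable to require alternation. I'll drop the first minute, classify four 200-second segments, and compare the groups using one rhythmic fraction per ganglion.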